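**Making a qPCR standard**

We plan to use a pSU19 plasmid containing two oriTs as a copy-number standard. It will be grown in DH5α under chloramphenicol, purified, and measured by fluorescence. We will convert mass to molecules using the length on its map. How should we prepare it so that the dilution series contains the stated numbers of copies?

1. Use 10 µg/ml chloramphenicol in every plate and broth from the beginning. At 25–40 µg/ml, this kind of plasmid can acquire 1.3 kb of host IS10 upstream of cat, so the mapped length would overstate the copies per nanogram.
2. Digest the finished batch alongside the original DNA, because the low dose is no guarantee and the insert's size reveals nothing. An affected backbone runs near 3.5 kb.
3. Make the standards from a batch whose backbone runs solely at 2.3 kb, since your conversion assumes that length.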